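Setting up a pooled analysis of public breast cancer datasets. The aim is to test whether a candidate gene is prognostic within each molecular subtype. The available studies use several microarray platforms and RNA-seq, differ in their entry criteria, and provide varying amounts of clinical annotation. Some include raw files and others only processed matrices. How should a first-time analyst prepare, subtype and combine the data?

I'd process and subtype each study separately, estimate the gene's effect within each, and then meta-analyse the hazard ratios. This avoids merging incompatible scales, and cross-study batch correction can erase real differences between cohorts.

- Write the plan first. Choose one endpoint and tabulate each study's platform, entry criteria, treatment and events. METABRIC and SCAN-B are good starting points, and MetaGxBreast collects many array studies. Remove duplicate patients, who are common across GEO series.

- Prepare each dataset. Use RMA for raw Affymetrix files and TMM with log CPM for RNA-seq counts. Processed matrices are fine once you've checked their scale and any prior centring. Inspect PCA plots, map to stable gene IDs and choose one probe per gene by a fixed rule, such as highest mean expression.

- Subtype with PAM50 in genefu, checking how many genes match. Ordinary median centring assumes a case mix like the training set's, so use ER-balanced medians, or subgroup-specific centring for cohorts that are entirely ER-positive or triple negative. AIMS is a useful alternative when ER status is missing, because it classifies each sample independently.

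- Stabilise the calls, since tumours nearly tied between subtypes can flip with the subset drawn for the medians. In cohorts containing all major subtypes, take each gene's mean log2 expression within each preliminary subtype and average those means equally, omitting Normal-like if scarce. Subtract this from the original log2 values, reclassify without further centring and flag near ties. Reuse that reference only where platform, quantification and normalisation match.

- Fit a Cox model per study and subtype. Standardise your gene within each study before splitting, and keep it continuous, since searching for a cutoff inflates significance. Run unadjusted models everywhere, then adjust for age, size, nodes, grade and treatment where available, allowing roughly ten events per parameter. Check proportional hazards.

- Pool the log hazard ratios using random effects in metafor. Show forest plots, correct for testing several subtypes and leave out each study in turn. Claiming that the effect differs between subtypes requires an interaction test.

If events are sparse, fit one Cox model per subtype, stratified by study. Either way, try adjusting for a proliferation score, since many apparently prognostic genes simply track it. Get one cohort working from start to finish first, confirming that LumA does better than LumB.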